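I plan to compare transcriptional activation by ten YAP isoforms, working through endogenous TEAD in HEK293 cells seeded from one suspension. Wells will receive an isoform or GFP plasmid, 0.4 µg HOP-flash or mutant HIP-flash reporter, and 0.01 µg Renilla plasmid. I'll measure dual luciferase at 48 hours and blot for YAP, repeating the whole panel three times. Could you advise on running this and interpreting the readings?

Let's start with what makes the light. YAP binds endogenous TEAD, TEAD occupies the HOP-flash sites, and firefly luciferase reports the activation. HIP-flash shows us what happens without functional sites, while GFP gives us the contribution of endogenous YAP.

Could differences in TEAD2 masquerade as isoform differences? They would have to track particular plasmids repeatedly. Since we seed every well from one suspension, all isoforms meet essentially the same TEAD pool. Variation between cultures may change the overall induction, but we compare within each run, so it is unlikely to create a consistent ranking.

Next, we should consider YAP dose. An isoform might look stronger because more protein accumulates, while very high expression could saturate TEAD and compress differences. This matters if abundance differs about as much as the signal does, and our blot will reveal that. We should use an antibody against a shared region, and a short plasmid titration can check for a plateau if the isoforms all look alike.

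So we can run the panel as planned, keeping total DNA and cell density equal. We divide firefly by Renilla in each well, check that raw Renilla is reasonably steady, and express HOP and HIP values relative to their GFP controls within each run. We expect HOP to rise while HIP stays near baseline. Reproducible HOP differences at comparable YAP levels then indicate different TEAD-dependent activation by the isoforms in these cells. Where signal follows protein abundance, we compare at matched expression before claiming a difference in activity per molecule.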